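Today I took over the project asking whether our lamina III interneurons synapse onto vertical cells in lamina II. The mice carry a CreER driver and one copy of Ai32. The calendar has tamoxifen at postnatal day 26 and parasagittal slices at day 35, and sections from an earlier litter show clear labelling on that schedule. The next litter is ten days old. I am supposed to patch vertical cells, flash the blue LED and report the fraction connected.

Photocurrent from Ai32 keeps growing for weeks after tamoxifen, so cells can look labelled well before light can fire them. Our calendar allows only nine days, and I could end up with an empty map of a real pathway.

A rough guide is I (pA) = 9 × days − 53, which suggests about 30 pA at day nine and 140 pA at three weeks. It applies to one line in unsliced cord at about 1.3 mW/mm², between roughly days 7 and 24, so I will neither extend it nor assume it fits ours.

What would 30 pA do? I can use ΔV ≈ I × R × (1 − exp(−t/τ)). Assuming an input resistance R of 700 MΩ, a pulse length t of 5 ms and a membrane time constant τ of 30 ms, I get around 3 mV. Slow channel closure might add a little, but I would not expect spikes.

The change that matters most is therefore to inject this litter at day 14. That buys three weeks and still gives five-week-old tissue. A brighter LED or a second Ai32 copy might shorten the wait, but neither remedy has been tested.

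To find our own plateau or usable range, I will hold labelled cells at −70 mV, give 500 ms light steps and plot the peaks at several delays after injection. Then I will fix one delay for all mapping groups.

Next comes current clamp from rest, scoring spike success and jitter at 0.1, 2 and 10 Hz. Reliability varies between populations and laboratories, so this has to be done in my slices with my LED setting.

Once the cells fire dependably, each vertical cell will get ten 5 ms pulses at 0.1 Hz. I will treat early, tightly timed currents as candidate direct inputs and check them in tetrodotoxin plus 4-aminopyridine. I will skip the fast-train criterion used for electrical stimulation, since missed presynaptic spikes could make a true connection fail it. Until firing is verified, I will call no cell unconnected.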